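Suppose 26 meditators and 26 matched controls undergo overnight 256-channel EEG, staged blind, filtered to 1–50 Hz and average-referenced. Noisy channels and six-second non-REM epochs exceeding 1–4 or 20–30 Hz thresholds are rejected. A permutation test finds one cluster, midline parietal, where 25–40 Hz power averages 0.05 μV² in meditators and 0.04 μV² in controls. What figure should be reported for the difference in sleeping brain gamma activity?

The detail that draws attention is the 25–40 Hz band, where scalp recordings can pick up muscle activity and the brief electrical spikes that accompany saccades. With signals this small, a group difference in either could matter, so the question is whether they could produce this particular cluster.

Saccadic spikes can project to parietal electrodes, but these data come from non-REM sleep, when saccades are largely absent and the slow rolling eye movements of sleep onset contribute almost nothing at gamma frequencies. Muscle tone is also reduced. Muscle activity is broadband, so the 20–30 Hz threshold removes bursts that would contaminate the analysed band. Weak, sustained activity could survive that screen, but it would be strongest near the neck, temples or forehead. A difference in tone should therefore appear around the edge of the array, which 256 channels sample well. Instead, the only cluster lies at the parietal midline, among the sites furthest from those muscles. Average referencing can spread a little peripheral signal to all channels, but would not readily create an isolated focus there. Muscle and eye activity are therefore unlikely explanations.

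The figure to report is 0.01 μV², meaning that meditators have about 25% higher non-REM gamma power than controls over the midline parietal cluster (0.05 versus 0.04 μV², or roughly 1 dB). Give it with the between-participant spread and the cluster's permutation p-value, with no deduction for muscle or eye activity.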